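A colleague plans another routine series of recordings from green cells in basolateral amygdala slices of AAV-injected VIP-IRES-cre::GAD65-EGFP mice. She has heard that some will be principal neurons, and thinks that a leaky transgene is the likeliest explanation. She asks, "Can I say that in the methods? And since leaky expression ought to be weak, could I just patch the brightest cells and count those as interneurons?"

The answer to both questions is no. She can state firmly that many green cells in this preparation are principal neurons. They make up around a quarter of patched green cells, as identified by firing and morphology, and around a third of green cells stain for CaMKII. The reason they express EGFP remains open. Leakage is unproven, as is the idea that they make GABA, and a brightness cutoff would rest on a further assumption that they are dim.

The sound procedure needs no explanation of the cause. She should co-stain sections from about three mice for CaMKII and GAD67, verify good staining in adjacent principal neurons, and score about 100 green cells from each. If a fraction p have CaMKII without GAD67, her first budget is at least N/(1 − p) recordings for N interneurons.

She should then classify every cell, however bright, by firing, and confirm with recovered 0.2% biocytin fills. Her methods should say that EGFP was used to find candidates, and her results should keep principal and unidentified cells apart from interneurons.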